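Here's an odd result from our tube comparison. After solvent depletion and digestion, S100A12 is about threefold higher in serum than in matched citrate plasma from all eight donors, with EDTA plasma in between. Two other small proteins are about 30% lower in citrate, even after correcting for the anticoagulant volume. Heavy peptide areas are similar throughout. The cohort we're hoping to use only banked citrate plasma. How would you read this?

Most likely the serum is high because neutrophils release S100A12 during clotting. Plasma is then closer to the circulating level, so your citrate cohort is probably usable.

The 30% deficit in the other two suggests an additional effect. Check the correction first: citrate is 10% of the blood volume but stays in the plasma, lowering concentrations by about 15 to 18%, and more in underfilled tubes. Any remainder could be loss during depletion, since citrate changes pH, ionic strength and free calcium. Added salt can make small proteins precipitate at lower acetonitrile percentages, though whether a citrate tube adds enough needs checking. S100A12 binds calcium, so its recovery may vary too, which could explain the EDTA result. Similar heavy peptide areas argue against ion suppression, but say nothing about protein lost before they were added.

To separate these, digest a few matched sets without depletion, or use an ELISA validated for these matrices if sensitivity is limiting. Differences that disappear point to the preparation. Also add citrate, EDTA or an equal volume of water to aliquots of one serum before depleting. With the cells already gone, any difference there is analytical.

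If citrate lowers recovery and your solvent is acetonitrile, replace any buffer diluent with water and try a greater dilution, keeping acetonitrile at about 60%. If a consistent loss remains, calibrate with intact protein in pooled citrate plasma. If it varies between donors, add labelled protein before depletion or switch to immunocapture. Avoid serum reference ranges, and ask the biobank how long blood stood before spinning, since delays can raise plasma S100A12 too.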